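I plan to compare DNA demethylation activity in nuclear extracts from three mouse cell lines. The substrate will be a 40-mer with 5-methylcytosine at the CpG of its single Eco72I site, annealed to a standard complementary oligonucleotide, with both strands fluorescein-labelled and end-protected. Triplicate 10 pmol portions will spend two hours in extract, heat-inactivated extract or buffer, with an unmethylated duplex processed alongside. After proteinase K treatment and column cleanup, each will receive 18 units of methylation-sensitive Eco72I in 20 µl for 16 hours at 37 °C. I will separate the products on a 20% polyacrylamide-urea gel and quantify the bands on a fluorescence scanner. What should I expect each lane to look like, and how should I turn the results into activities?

I expect the unmethylated duplex to run almost entirely as short fragments, near 20 bases if the site is central. Ideally, the buffer and heat-inactivated lanes will show only the 40-mer, and active extract will shift some signal into those fragments. Nucleases should be limited by the end protection and would generally give smears, while inhibitor carryover would show as incomplete cutting of the extract-treated unmethylated duplex.

However, my complementary strand is unmethylated, so the substrate is only hemimethylated. An enzyme blocked by methylation on both strands may still slowly cut or nick such a site, and I do not know how well Eco72I discriminates. With both strands labelled, nicking of the unmethylated strand alone could put half my fluorescence into product without any demethylation.

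Would the digest expose that weakness? If a unit cuts roughly 0.1 pmol of sites per hour, 18 units over 16 hours could cut about 30 pmol against my 10. That is a modest excess, so reducing the enzyme blindly risks incomplete digestion. Yet my sites, at 0.5 µM, are far more concentrated than in a unit assay, and turnover could be much faster. Even at a tenth of the nominal rate, a quarter or so of my substrate could be cut, swamping a few percent of real conversion. At worst, every lane would look digested.

Before using any extract, I will order the methylated complement and confirm that the fully methylated duplex survives this digest while the unmethylated one is cut completely. With that substrate, I will calculate product over total lane fluorescence, subtract the heat-inactivated fraction, and divide by the difference between the unmethylated and heat-inactivated fractions. Multiplying by 10 pmol and dividing by two hours and the protein mass will give an apparent activity, which may undercount molecules demethylated on only one strand.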